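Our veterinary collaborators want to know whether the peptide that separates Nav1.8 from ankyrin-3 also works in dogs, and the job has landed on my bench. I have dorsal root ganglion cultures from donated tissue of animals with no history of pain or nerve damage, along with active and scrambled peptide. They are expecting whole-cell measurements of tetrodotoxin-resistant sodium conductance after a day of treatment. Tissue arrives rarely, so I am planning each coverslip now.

I must sensitize these neurons before patching them. After 24 hours with either peptide, coverslips get 250 µM 8-Br-cAMP for 30 minutes at 37°C, then go straight to the rig. Ankyrin seems to hold the extra channels that stimulation brings to the membrane, so resting cells could hide an active peptide and suggest a false species difference. The evidence is slim and may not transfer to dogs. I will therefore keep some coverslips unstimulated and confirm that cAMP raises conductance in scrambled controls before believing any negative result.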